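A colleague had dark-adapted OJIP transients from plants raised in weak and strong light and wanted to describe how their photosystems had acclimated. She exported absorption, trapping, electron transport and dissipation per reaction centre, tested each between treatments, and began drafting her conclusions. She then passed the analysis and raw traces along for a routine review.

Testing the exported fluxes assumes unconnected photosystems, yet growth light changes connectivity, which depresses these estimates unequally and can manufacture or invert a treatment effect.

She should take each trace's readings at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm), and compute C = (WE − W)/[VJ × W × (1 − WE)]. Here W = (F100 − F50)/(FJ − F50), WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5) and VJ = (FJ − F50)/(Fm − F50).

She should then multiply that trace's fluxes by 1 + C, repeat her tests and present both analyses. The correction has limited validation, so any effect that disappears or flips should be described as depending on the connectivity model.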